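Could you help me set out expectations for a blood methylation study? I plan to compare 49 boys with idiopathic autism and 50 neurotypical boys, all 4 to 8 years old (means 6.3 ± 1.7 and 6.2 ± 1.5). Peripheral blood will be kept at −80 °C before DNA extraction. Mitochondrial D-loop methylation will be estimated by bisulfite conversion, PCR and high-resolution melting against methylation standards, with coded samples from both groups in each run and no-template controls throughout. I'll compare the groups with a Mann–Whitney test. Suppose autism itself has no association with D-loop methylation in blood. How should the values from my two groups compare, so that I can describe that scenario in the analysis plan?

A misleading result here would be a group difference that appeared despite clean blanks and well-behaved standards. Working backwards, its cause would have to track diagnosis and act on the samples in a way the standards cannot reveal.

One candidate is incomplete bisulfite conversion of circular mitochondrial DNA, which can inflate apparent methylation even when standards convert properly. That could affect the absolute percentages, and linearising the DNA would reduce it. However, both groups undergo the same procedure, with coded samples sharing each run. A common offset leaves their ranks essentially unchanged, and nothing given suggests that conversion would fail more in one group.

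Further upstream lies the blood itself. Cell composition, including platelet content, influences which mitochondrial genomes are sampled, and methylation may vary with age and sex. All participants are boys, though, and the mean ages differ by only 0.1 year against a spread of about 1.6 years, so even a strong age relationship would contribute very little. DNA is also stable at −80 °C. A collection or composition effect would need to shift one group by roughly 0.4 standard deviations to reach the significance threshold typically, and the design gives no reason to expect that.

The two groups should therefore have similar medians and broadly overlapping distributions. The plan could state: "If autism is not associated with blood D-loop methylation, values in the two groups are expected to differ only through sampling and measurement variation. The Mann–Whitney U statistic should lie near 1,225, corresponding to a probability of about 0.5 that a randomly chosen autistic boy has the higher value, with ties counted as half. A two-sided test at the 0.05 level will be non-significant in about 95% of such studies." A non-significant result would still be compatible with a small difference, so the estimated shift should be reported with its confidence interval.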